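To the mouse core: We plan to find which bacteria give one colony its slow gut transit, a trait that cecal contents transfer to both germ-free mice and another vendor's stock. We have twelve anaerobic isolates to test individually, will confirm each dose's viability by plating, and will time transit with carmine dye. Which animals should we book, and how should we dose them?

Oxygen killing the inoculum is the usual worry, but your plating covers that. I am more concerned about taking each candidate out of the company in which it normally acts. A contribution that depends on its circumstances can vanish in a simplified test. Fungal strains with improved enzyme secretion, for instance, can look ordinary when newly germinated, probably because secretion is not yet heavy enough for the improvement to count.

Cecal contents bring a whole community, so their success doesn't show that either recipient will respond to one isolate. Both may lack partners it needs, and you could discard a real driver.

Book mice from the slow colony itself. Pilot vancomycin at 0.25 g/L in drinking water for two weeks. Confirm that transit normalizes and stays normal after withdrawal, and sequence feces to check that your candidates fall while other residents remain. Then stop the drug and gavage one isolate per group daily for eight days. Include untreated and antibiotic-only mice from that colony, both given saline, to define the full trait and the baseline.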